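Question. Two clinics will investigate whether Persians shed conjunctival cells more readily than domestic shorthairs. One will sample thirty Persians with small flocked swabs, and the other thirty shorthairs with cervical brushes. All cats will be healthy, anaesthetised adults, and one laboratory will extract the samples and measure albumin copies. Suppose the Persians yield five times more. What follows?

Model answer. Each group has its own sampling tool, so tool and biology are confounded. One cannot argue that the softer tool only makes the finding conservative, because recovery depends on reaching, holding and releasing cells as well as on abrasion. In this design the Persians have the more productive device, and its effect would be credited to their breed.

Nothing about breed follows. In healthy cats, a small flocked swab recovers about five to six times more conjunctival host DNA than a cervical brush, probably partly through better fit. The supposed result is therefore expected even if the breeds are identical. Dividing by five would be unsafe, since the ratio is approximate and may depend on the models. Both clinics should use the same small flocked swab and technique, and each should sample both breeds.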